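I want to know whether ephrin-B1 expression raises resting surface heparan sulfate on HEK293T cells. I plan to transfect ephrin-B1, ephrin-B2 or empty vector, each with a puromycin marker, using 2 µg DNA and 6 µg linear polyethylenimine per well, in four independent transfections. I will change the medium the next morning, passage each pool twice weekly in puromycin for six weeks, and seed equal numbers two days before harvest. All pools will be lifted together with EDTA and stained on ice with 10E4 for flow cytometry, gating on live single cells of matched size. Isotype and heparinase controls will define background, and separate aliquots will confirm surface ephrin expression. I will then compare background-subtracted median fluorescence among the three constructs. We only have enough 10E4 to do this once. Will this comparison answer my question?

Polyethylenimine complexes bind heparan sulfate and carry proteoglycans into the cell, so your transfection reagent acts on the very thing you want to measure. That would matter if you stained a day or two later. You will instead have changed the medium and passaged about twelve times over six weeks, through dozens of cell divisions, while surface heparan sulfate is replaced within hours to a day or so. Neither leftover reagent nor its immediate effects should survive that, and the empty vector pools receive the same treatment anyway.

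Long selection brings its own possibilities, since pools can drift, and resistant cells can stop expressing the gene of interest. Each pool should average over multiple integration sites, however, and four independent transfections will expose chance differences between pools, provided you treat those four as your replicates. Puromycin is common to all groups, and your separate aliquots will show whether the ephrins are still on the surface.

Could the harvest or staining manufacture a difference? EDTA spares the core proteins that trypsin would cut, and ice limits internalisation. Equal seeding and a shared harvest keep growth conditions comparable, while gating on live single cells of matched size stops dead, paired or larger cells from passing as brighter ones. Heparinase establishes how much signal really depends on heparan sulfate. The antibody does recognise an epitope containing N-sulfated residues, so a rise could reflect more chains or altered sulfation. That is the ordinary limit of this assay, and describing the result as 10E4-reactive heparan sulfate covers it.

A consistent rise over empty vector would therefore support an effect of sustained ephrin-B1 expression, and ephrin-B2 will show whether a close relative shares it. Four replicates could miss a very small change, but I see no likely source of a false one that your design leaves open. Yes, I am fairly confident that this comparison will answer your question, and I would use your 10E4 on it as planned.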